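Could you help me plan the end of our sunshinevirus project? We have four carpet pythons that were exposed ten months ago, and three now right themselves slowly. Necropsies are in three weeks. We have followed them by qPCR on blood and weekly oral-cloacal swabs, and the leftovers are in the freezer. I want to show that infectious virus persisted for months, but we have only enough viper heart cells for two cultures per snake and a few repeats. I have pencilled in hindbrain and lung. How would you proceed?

I would change both specimens. Give each snake's first culture to a filtered swab with a high viral load, and its second to pooled liver and kidney.

After months of infection, the brain is the most dependable place to find lesions but is unlikely to yield virus in culture. Lung also disappoints, even when it contains inclusions. The reason is unknown, although the brain damage may be partly immune-mediated. Shedding continues for months, so your freezer gives you many specimens to choose from.

1. Keep collecting combined oral-cloacal swabs into buffered saline every week, and freeze a portion of each.
2. Rank each snake's swabs by qPCR load and take the highest. Include early dates, since loads fluctuate and tend to be lower after about seven months. There is no established cutoff for culture. Note the date, because an isolate demonstrates persistence only up to that day.
3. Vortex the fluid, clarify it by centrifugation and pass it through a 0.45 µm filter. Inoculate the cells using medium containing antibacterial and antifungal agents.
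4. At necropsy, pool each animal's liver and kidney, then homogenise, clarify and inoculate the second culture.
5. Fix brain and lung for histology, and freeze spare tissue and swab fluid.
6. Passage about weekly, watch for syncytia and confirm by qPCR of the supernatant. Run samples from uninfected snakes alongside.
7. If both cultures fail, spend a repeat on another high-load swab. Negative tissue cultures do not exclude infection.

Check your blood results too. Established infection should give persistently positive swabs and blood, although blood can lag by weeks. Occasional weak swabs with negative blood may reflect contamination from a cage-mate.

The evidence for this order is thin, and swabs owe some of their advantage to the choice of dates, so record recovery by specimen in your own animals. Report a swab isolate as infectious shedding, since it cannot place virus in the hindbrain.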